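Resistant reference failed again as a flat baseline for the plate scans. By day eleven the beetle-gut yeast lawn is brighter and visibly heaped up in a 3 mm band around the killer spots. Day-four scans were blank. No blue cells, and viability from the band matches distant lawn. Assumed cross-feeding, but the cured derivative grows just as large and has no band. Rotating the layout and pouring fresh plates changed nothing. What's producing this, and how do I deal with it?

My best bet is that the lawn is responding to the toxin, or something else lost on curing, by forming elongated cells. This can produce a late, white, raised halo with no clearing, blue staining or loss of viability, so a strain can resist killing and still react. The cured control argues against ordinary cross-feeding, and the band survives new plates and layouts, so I'd treat it as real. How widely yeasts do this is unknown, so check the cells first.

- Compare the ratio of elongated to normal cells in the band, distant lawn and lawn beside the cured spot, using a counting chamber and a fixed shape criterion. Starvation also causes elongation, so the cured comparison matters. If shapes match, look for enlarged cells, aggregates or, with India ink, capsule. Count cells from equal-sized plugs too, since equal viability doesn't tell you whether there is extra growth.
- Put concentrated, cell-free killer supernatant in wells beside heated and cured-strain supernatants, replenishing them and confirming activity on a sensitive lawn. A band with only the active preparation points to toxin or another protein. One that survives heating suggests a metabolite.
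- Test independently cured clones, since curing can change other things. An otherwise matched strain expressing the toxin would be the firmest test.

For the scans, read at day four if your killing zones have developed by then and you only need to measure killing. Otherwise, use lawn around cured spots as the baseline, or screen other resistant strains out to day eleven, checking cell shape too. Don't subtract the band, as that would distort your other measurements. Keep the isolate and the time series for follow-up, and record it as "no killing detected, late raised halo", with the microscopy result.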